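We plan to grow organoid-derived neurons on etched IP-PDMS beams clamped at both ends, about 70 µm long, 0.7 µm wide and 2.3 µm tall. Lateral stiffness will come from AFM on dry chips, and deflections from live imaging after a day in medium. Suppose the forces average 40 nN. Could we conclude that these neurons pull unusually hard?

Fixation can distort beams, but live imaging removes that objection. What remains is that you would be multiplying two numbers obtained under different conditions. This works only if the sensor is unchanged between them, and a thin, anchored span can change greatly when its internal stress shifts.

Your stiffness belongs to a dry beam and your deflection to a wet one, which is about six times easier to push, perhaps because liquid releases some shrinkage tension. Your 40 nN would therefore be nearer 7 nN, within the reported neuronal range of 5–11 nN. You couldn't claim exceptional strength.

Treat that division by six as provisional, and measure the lateral midspan stiffness in liquid, expecting roughly 0.002 N/m. Immersion itself causes essentially the whole drop, so a repeat after a day in medium at 37°C should agree. If beam theory or finite elements without prestress give a value three to eight times lower still, don't correct the forces again. Those models underestimate these beams, and the wet measurement is the one to report.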